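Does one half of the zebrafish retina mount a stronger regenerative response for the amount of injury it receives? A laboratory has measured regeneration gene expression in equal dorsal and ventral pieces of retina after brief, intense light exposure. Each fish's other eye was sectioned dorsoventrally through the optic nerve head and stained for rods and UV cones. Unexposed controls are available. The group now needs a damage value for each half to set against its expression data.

Each damage value must describe the territory that supplied the RNA. Trace a section from its ventral margin, at zero, to its dorsal margin, at L. Equal pieces meet at m = L/2, whereas the nerve lies ventrally, at n < m.

Diffuse light produces a damaged band from a to b. Find these borders for each subtype, using the sharp edges of UV cone loss and a fixed rod threshold, such as rhodopsin reduced by at least half against matching control positions. The band's overlaps with the two halves are

V = max(0, min(b, m) − a)

D = max(0, b − max(a, m)).

Pair V/m and D/m with ventral and dorsal expression, respectively.

Substituting n for m transfers all damage between those points to the dorsal score. Much of the narrow rod band can lie there, so ventral tissue could appear to respond strongly to almost no injury. Keep UV cones separate, because their lesion may lean the opposite way.

Finally, shift m by the tracing error and recalculate. These values measure extent, so count cells at set distances from m if severity also matters.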